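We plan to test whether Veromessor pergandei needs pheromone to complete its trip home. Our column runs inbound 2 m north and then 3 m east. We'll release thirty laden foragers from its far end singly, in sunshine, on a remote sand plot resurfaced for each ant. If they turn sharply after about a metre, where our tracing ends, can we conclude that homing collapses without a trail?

Scent from earlier test ants won't confuse matters, since each gets fresh sand. However, your sign of failure is something that success also requires. On any route with a corner, both a lost navigator and a competent one will turn, and only their subsequent directions separate them.

Your ants could be turning east just as you stop tracing, so you would overstate their dependence on pheromone.

Displaced foragers of this species can take up the next leg's bearing with neither trail nor familiar views, probably cued by their own tally of movement. They may do so at 40–80% of the distance to the bend, which includes your one metre. Missing pheromone possibly explains that shortfall, but a short run doesn't show collapse. Keep tracing for five minutes, and measure headings from the turning point. Check for clustering with a Rayleigh test, and see whether the mean's 95% confidence interval singles out east. If it does, the evidence favours retracing without a trail.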